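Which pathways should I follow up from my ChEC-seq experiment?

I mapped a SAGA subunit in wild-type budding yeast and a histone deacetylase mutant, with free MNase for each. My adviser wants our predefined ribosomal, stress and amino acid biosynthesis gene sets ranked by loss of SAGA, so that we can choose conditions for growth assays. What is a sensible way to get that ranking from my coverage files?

Most people would divide SAGA by the matching free MNase and rank the drops. However, your mutation may raise the control's expression or help it cut, even after scaling for depth. You could end up choosing growth assays for pathways where SAGA never moved.

Before ranking, check fusion and control protein levels on a western and view the scaled control tracks together. If either differs across strains, use each gene's transcription end site as its background. It is normally open and saw the same enzyme dose as the promoter.

From the same library, get U from the strand-aware 500 bp upstream of the start and T from 500 bp centered on the end. Use counts per million, average agreeing replicates, and drop genes whose low T makes ratios unstable. Calculate E = log2(U/T) and D = E(mutant) − E(wild type). Rank sets by median D, comparing E between genotypes with a Wilcoxon rank-sum test.

Give free MNase its own column, without subtracting it, and distrust any set where it shifts comparably. This won't work if your subunit occupies gene ends or their accessibility changes selectively. Validation is thin, so check your leading pathway by ChIP.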